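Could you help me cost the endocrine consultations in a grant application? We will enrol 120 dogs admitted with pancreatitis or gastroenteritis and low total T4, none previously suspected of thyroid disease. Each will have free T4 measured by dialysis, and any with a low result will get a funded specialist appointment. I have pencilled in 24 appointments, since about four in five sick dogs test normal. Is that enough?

The usual shortcut is to apply a rate for all sick dogs, but that rate benefits from animals with normal total T4, and you will enrol none of them. In euthyroid dogs like yours, normal free T4 may occur in only about four in ten, or in nearly every dog. You could need a handful of appointments or about 70.

First, request your laboratory's proportion of normal results, p, in comparably ill euthyroid dogs with low total T4, using its current kit and reference interval. Budget for 120 × (1 − p) appointments. This check matters most, because the evidence is thin and differs between laboratories for reasons still unknown.

Second, if no such records exist, state the full range and fund about 70 until a pilot narrows it. Use a single laboratory and thaw samples only once, since changed measurement conditions could upset the forecast.

Third, budget repeat thyroid tests for all 120 dogs after recovery, two to four weeks after discharge. Schedule the consultations then, because low free T4 in hospital does not establish hypothyroidism.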